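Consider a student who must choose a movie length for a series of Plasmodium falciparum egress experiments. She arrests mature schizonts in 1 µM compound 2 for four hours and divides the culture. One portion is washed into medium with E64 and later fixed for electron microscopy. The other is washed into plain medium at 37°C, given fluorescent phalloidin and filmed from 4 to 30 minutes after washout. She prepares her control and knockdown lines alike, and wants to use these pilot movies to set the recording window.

A pilot is a sound guide if its cells ran on the same schedule as those to be studied. That condition can fail when the filmed cells are in E64, which blocks host cell rupture but can also make vacuole rupture and poration take about twice as long. Findings vary among laboratories, so the size of any delay should be checked locally with treated and untreated samples. This student's E64 went only into the portion for electron microscopy. Her filmed cells never met it, and she can set the window directly from her movies.

1. Convert every frame time to minutes since washout.
2. Identify all schizonts in the first frame, including any that have already burst. Record the latter as rupturing at or before four minutes.
3. Score vacuole rupture by differential interference contrast, looking for a sudden loss of contrast as the merozoites become more distinct and mobile.
4. Score poration as phalloidin entry and host rupture as merozoite release. The two are normally seconds apart, so where the frames cannot separate them, give host rupture time as the upper bound for poration.
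5. Plot cumulative rupture for each line, and state the fraction still intact at 30 minutes.
6. End the window a few minutes after the slower line's curve levels off. Most control ruptures can be expected by a little over 20 minutes, but her own distribution decides the matter. If either curve is still climbing at 30 minutes, record a longer pilot.
7. Use that window and the same start time for both lines throughout the series, keeping the length of arrest matched.

The pilot needs no correction. If the knockdown shows an unusual egress morphology, she should confirm it in schizonts that have never been exposed to compound 2 or another PKG inhibitor, as she would in any washout experiment.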